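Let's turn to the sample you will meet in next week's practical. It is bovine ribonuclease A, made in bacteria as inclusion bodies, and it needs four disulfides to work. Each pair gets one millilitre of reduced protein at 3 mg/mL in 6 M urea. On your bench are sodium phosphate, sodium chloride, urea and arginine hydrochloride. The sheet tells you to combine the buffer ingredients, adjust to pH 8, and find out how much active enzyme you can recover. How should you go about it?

Start by reading the labels. When the jar holds arginine free base, fifty millimolar will send a dilute phosphate buffer from pH 8 to ten or ten and a half. For some proteins, that shift may be part of the protection against aggregation. The evidence is thin, so with that jar you would try the buffer both corrected and uncorrected. Now, what does your jar say? It says hydrochloride. The base has already been neutralised, the jump never happens, and you can do exactly what the sheet tells you.

So make 20 millimolar phosphate, 50 millimolar sodium chloride and 50 millimolar arginine hydrochloride. Get it cold, and bring it to pH 8.

Next, ease the urea down, because a sudden drop encourages half-folded chains to stick together. Stir your sample on ice and slowly add one millilitre of buffer containing fresh 2 molar urea. You are now at 4 molar. Add two millilitres of 1 molar, and you reach 2.5. Add four more of 1 molar, and you reach 1.75. Finish with four millilitres of urea-free buffer containing 0.2 molar arginine hydrochloride, also at pH 8. You have twelve millilitres at a quarter of a milligram per millilitre, comfortably under our limit of a half.

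Dialyse that in the cold for about sixteen hours, change the bath, and give it six to twelve more.

Then take your measurements. Cloudiness at 340 nanometres tells you about large aggregates. Protein left after centrifuging tells you what stayed dissolved. A non-reducing gel shows whether disulfides have tied separate chains together. Above all, assay the enzyme, everyone at the same pH, and multiply activity per millilitre by your recovered volume. Ribonuclease with scrambled disulfides can look perfectly clear and do almost nothing. And before you put your sample away, try a small portion in the storage buffer first.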